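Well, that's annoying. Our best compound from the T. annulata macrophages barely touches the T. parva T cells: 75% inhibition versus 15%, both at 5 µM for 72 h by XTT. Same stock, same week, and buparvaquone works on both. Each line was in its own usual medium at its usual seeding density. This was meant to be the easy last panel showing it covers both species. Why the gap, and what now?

My first suspect is the culture conditions, since medium, density and host cell all changed along with the species. Buparvaquone shows that both assays detect growth inhibition, but it is potent enough to hide a sizeable shift in sensitivity.

1. The medium may be protecting the T cells. Check the recipes for 2-mercaptoethanol, which can quench reactive compounds or relieve oxidative stress, extra serum, which binds compound, and IL-2, which can support growth. Match whatever differs.
2. Density or growth rate may be masking the effect. Crowded wells saturate XTT, while slow growth understates a cytostatic effect. Seed so that both lines stay in log phase for 72 h.
3. The compound may act on the host. Transformed macrophages and T cells depend on different pathways, and it could simply be toxic to macrophages. Test uninfected bovine macrophages and ConA blasts.
4. XTT may be missing parasite loss in the T cells. It reads host metabolism, and with some compounds the cells keep growing for days despite a much smaller schizont.
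5. The parasites may really differ in sensitivity. If you know the target, compare the two orthologues.

I'd run both lines in both media, with eight threefold dilutions from 30 µM, solubility permitting. Include the T cells at a third of their usual density, match DMSO throughout, and titrate buparvaquone too. Count a few wells at 0 and 72 h, and include cell-free blanks for each medium, since thiols can reduce XTT. If only the T cell medium contains 2-mercaptoethanol, also add it alone to the macrophage medium, typically at 50 µM. Since your claim is about the parasites, also stain both lines with DAPI at 48 and 72 h and count parasite nuclei per cell, in at least 50 cells each for DMSO, 5 µM compound and buparvaquone.

If activity follows the medium or density, make your panel under matched conditions. If parasite counts fall similarly in both lines over three experiments, those counts are your panel. If the gap stays with the line and shows in the counts too, try to borrow B cell lines carrying each species, such as TBL20 and a T. parva B cell line, to separate host from parasite.

Should the gap survive, report both growth EC50s alongside the parasite counts and describe it as a difference between lines. Your 75% versus 15% could be just a fewfold shift on a steep curve.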